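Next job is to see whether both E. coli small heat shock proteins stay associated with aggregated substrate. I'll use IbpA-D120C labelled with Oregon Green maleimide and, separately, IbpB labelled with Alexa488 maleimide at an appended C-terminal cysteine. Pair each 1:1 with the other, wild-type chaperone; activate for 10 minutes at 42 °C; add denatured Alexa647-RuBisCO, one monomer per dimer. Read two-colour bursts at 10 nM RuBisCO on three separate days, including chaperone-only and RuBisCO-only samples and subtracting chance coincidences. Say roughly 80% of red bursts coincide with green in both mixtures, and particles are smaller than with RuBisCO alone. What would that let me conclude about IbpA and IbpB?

A coincident burst tells you that green and red dye crossed the focus together, so consider what you would see if the chaperones did not stay bound. Free IbpA/IbpB oligomers would still give green bursts, but these would overlap red ones only by chance, which you subtract. Your single-colour samples reveal spectral leakage, and Alexa647 emits essentially nothing in the green channel. Neither source could plausibly give 80% coincidence. Each mixture also has only one green protein, so the signal identifies which chaperone is present.

The added cysteines and dyes could alter chaperone behaviour, particularly in IbpB, whose C-terminal tail helps it assemble. To overturn your reading, though, the modification would have to make a protein bind that otherwise would not. Two different constructs giving similar coincidence, each in a mixture that limits particle size, makes that unlikely. The wild-type partner could mask a partial loss of activity, but that matters for claims about potency more than association.

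Energy transfer to Alexa647 could also dim the green dye inside a particle. That would hide some bound chaperone, so the remaining 20% need not be bare, and I would not convert the colour ratios into stoichiometry. It would tend to brighten the red signal, so it would not explain the smaller apparent particles either.

You could conclude that both labelled IbpA and labelled IbpB, each in the presence of its partner, associate with most detectable RuBisCO particles and remain associated after dilution to 10 nM over the measurement period. The mixtures also limit aggregate size. If the two preparations form equivalent populations, at least about 60% of particles carry both proteins, although that is an inference from separate measurements. The result leaves open whether each contacts RuBisCO directly or is held through its partner, and whether either would work alone.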